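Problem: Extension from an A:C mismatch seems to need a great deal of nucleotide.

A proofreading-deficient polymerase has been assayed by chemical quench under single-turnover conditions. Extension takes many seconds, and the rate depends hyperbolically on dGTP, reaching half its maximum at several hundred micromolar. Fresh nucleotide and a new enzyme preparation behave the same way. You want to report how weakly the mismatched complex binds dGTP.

Possible cause: Binding may be considerably tighter than the curve suggests. Slow chemistry and a good hyperbola do not guarantee that the midpoint, K½, equals the net Kd. It can be several times to about ten times higher, possibly because a second nucleotide binds weakly and accelerates an already occupied enzyme.

Remedy: The essential action is to measure binding separately and reconcile it with product formation.

1. Attach a fingers-domain fluorophore, and verify that activity and fidelity survive. Assemble the enzyme with excess DNA carrying a dideoxy primer. Avoid relying on nonhydrolyzable nucleotides, which can be poor mimics.

2. Titrate dGTP at equilibrium from far below K½. Correct for dilution and inner-filter absorption, and fit the net Kd.

3. Record stopped-flow traces from tens of micromolar to several millimolar at constant free magnesium. Fit kobs = kclose[dGTP]/(Kground + [dGTP]) + kopen. Here Kground describes initial binding, while kclose and kopen describe closing and reopening.

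4. Measure release by mixing the bound complex with excess unlabelled enzyme on extendable DNA, which consumes free dGTP. The rate should match kopen, and Kground/(1 + kclose/kopen) should match the titration.

5. Repeat the stopped-flow series to completion with a 3′-OH primer, and collect matching quench data. The dideoxy end could account for some of the gap.

6. Fit all raw data together by numerical integration, sharing constants between primers only where justified. Start with the simplest model. Extra equilibrated conformations cannot by themselves explain a persistent gap, so test a nucleotide-activated branch and examine confidence contours for each parameter.

7. Calculate the fraction of product made through that branch at each concentration. It may matter mainly above cellular levels.

List Kground, net Kd and K½ separately, with the primer used. The second site rests on fitting for one polymerase and one mismatch, so treat it as a hypothesis. If you cannot obtain a binding signal, report K½ as Km.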